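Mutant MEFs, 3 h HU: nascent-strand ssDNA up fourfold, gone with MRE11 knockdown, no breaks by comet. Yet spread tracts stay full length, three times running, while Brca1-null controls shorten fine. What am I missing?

My best bet is that MRE11 is degrading only one nascent strand at reversed forks. Its labelled partner survives as ssDNA, so native staining rises while spread tracts look full length. Your Brca1 control shortens because both strands are lost.

1. To test this, digest the surviving strand. Permeabilise after HU and treat with 20 U/ml S1 nuclease for 30 minutes at 37°C before spreading, alongside buffer alone. Include wild-type, no-HU and MRE11 knockdown samples. Mutant-specific shortening that requires S1 and disappears with knockdown supports hidden degradation, though the one-strand mechanism remains an inference. Combing, which separates sister chromatids, may also reveal shorter tracts.
2. Resection of reversed forks could simply be limited, with too little loss to see on fibres even with S1. In either case, depleting SMARCAL1 or ZRANB3 should reduce the native signal. Repeat the comet after depletion, since resection of new breaks could mask that drop.
3. MRE11 could be enlarging gaps within the nascent DNA. These don't move tract ends or show on a neutral comet, but S1 cuts them too. Gaps expose the parental template, so they fit less well if your signal comes from a short analogue pulse. PRIMPOL knockdown tests their origin.

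I'd run the S1 fibres first, since normal undigested tracts don't establish that forks are protected. Alongside, compare native staining after a 15 to 20 minute pulse with overnight parental labelling followed by a chase, each with and without SMARCAL1 depletion, to distinguish resected forks from gaps. Staining intensity won't tell you the length lost. If those are ambiguous, electron microscopy can locate the ssDNA directly.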